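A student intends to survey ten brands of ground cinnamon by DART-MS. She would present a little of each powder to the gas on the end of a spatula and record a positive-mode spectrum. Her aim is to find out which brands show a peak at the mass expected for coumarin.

Question 1. Why should she change how she presents the cinnamon?

Answer. Uncovered powders contaminate the instrument. Cinnamon left in the interface could force a cleaning stop or make a later brand look positive.

Question 2. What should she do instead?

Answer. She should enclose it in paper, which prevents visible contamination. She folds a 7 cm circle of 80 g/m² filter paper into quarters, loads 20 mg into the cone's tip, clamps it shut and aligns the tip with the gas axis. Working powder settings are 200 °C, a 350 V grid and 30 seconds, with helium at 3 L/min and a 3 cm source-to-inlet gap.

Question 3. How should she decide whether to accept a result?

Answer. She brackets each brand with empty cones and inspects the powder and interface. Carryover, residue or scorching calls for cleaning, with less powder or heat as the first thing to try. Because the cone can cost sensitivity, a brand lacking the expected peak goes to a more sensitive method. A peak between clean blanks counts as a screening positive.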